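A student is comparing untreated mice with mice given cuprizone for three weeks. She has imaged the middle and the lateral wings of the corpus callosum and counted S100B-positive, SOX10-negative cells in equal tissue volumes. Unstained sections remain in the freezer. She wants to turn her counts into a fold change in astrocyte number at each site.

A cell is counted only if it stains. With N astrocytes present and a labeled fraction c, perfect scoring yields cN. Therefore:

Observed fold change = true fold change × c(cuprizone)/c(untreated).

Accurate counts require c near one, and accurate ratios require equal fractions. S100B captures almost every GFAP-positive cell at the demyelinating midline, but laterally it may capture only two thirds or fewer. Neither SOX10 exclusion nor better segmentation raises c.

To estimate c, she co-stains each group's spare sections for GFAP, S100B, SOX10 and DAPI. At each fixed site, labeled SOX10-negative cells divide into GFAP-only (G), S100B-only (S) and double-positive (B). Substituting their sum for N gives:

c(S100B) ≤ (S+B)/(G+S+B)

c(GFAP) ≤ (G+B)/(G+S+B)

The inequalities arise because astrocytes lacking both markers escape the denominator.

She should count with whichever marker scores high and alike across groups, probably GFAP laterally. The two-thirds figure rests on little evidence and cannot serve as a correction. Because reactivity can raise c for GFAP too, her ratio describes marker-positive cells until an independent marker supports it.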